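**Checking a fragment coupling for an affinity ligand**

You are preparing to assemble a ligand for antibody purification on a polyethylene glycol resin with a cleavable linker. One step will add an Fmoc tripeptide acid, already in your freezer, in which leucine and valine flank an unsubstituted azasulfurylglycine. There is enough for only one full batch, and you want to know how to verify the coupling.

The customary check is a Kaiser test, but it shows only that amine has been used up. A fragment like yours can consume the amine by attaching just its N-terminal residue. This is known only for alanine and D-phenylalanine neighbors on lysine-loaded Rink amide resin, so treat it as a risk to test with your materials.

Confirm that the stock contains no protected N-terminal amino acid. Then couple to 5–10 mg of resin, cleave, and search the LC-MS data for both the intact product and one lacking two residues.

The fix, and the default for any new preparation, is Fmoc on the sulfonyl-bound hydrazide nitrogen, which lets the fragment couple whole. React the N-terminal Alloc tert-butyl ester with Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5 equivalents) in aqueous dioxane, allowing 1 hour at 0 °C and 18 at room temperature. About a third will be lost. After 1.5 hours in 1:1 TFA/dichloromethane, couple the isolated acid with diisopropylcarbodiimide and HOBt (1.25 equivalents of all three) in DMF for 18 hours, and cap.

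Commit the freezer stock only if the test gives intact product in good conversion. Otherwise, make the protected version.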